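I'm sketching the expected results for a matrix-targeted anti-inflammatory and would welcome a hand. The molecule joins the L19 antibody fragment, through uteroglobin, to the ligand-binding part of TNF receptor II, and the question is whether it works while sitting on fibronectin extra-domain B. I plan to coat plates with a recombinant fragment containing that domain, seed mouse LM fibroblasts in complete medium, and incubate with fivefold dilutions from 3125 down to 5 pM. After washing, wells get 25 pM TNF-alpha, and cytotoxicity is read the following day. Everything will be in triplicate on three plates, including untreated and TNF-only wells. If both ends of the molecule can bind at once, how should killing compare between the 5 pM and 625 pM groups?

Let's start with capacity, assuming equal volumes. Even if we capture everything at 5 pM, we have too little receptor for 25 pM TNF. At 625 pM, retaining roughly 5–10% matches or exceeds the TNF, which is plausible for bivalent, high-affinity L19.

Could unanchored protein fool us? We would need several percent left behind, whereas a few washes should leave well under 1 pM in solution. Plastic adsorbs protein, but our coating and the vast excess of serum protein compete for it. The fibroblasts may retain some on their own extra-domain B fibronectin, but that is still target binding. Competition with excess soluble fragment during loading would confirm specificity.

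Could the fresh medium release bound inhibitor overnight? Some may detach, but a dimer on a dense coating tends to rebind, so most should stay anchored. Any effects of serum, coating or washing on cell survival also apply to our TNF-only wells.

So we expect clearly less killing at 625 pM. We can sketch the 5 pM group near the TNF-only level and the 625 pM group substantially protected, possibly approaching untreated wells, as expected if both ends bind at once.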